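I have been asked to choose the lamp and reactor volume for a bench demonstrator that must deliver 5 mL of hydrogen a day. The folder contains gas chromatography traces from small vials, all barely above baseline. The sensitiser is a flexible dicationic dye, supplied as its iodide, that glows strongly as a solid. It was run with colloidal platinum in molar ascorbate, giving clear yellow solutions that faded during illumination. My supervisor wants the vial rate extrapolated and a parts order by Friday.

Any reactor size I calculate inherits that vial rate, and I doubt it represents a working catalyst. A dye like this becomes emissive and reactive when packing restricts its motion. Clear solutions that bleach suggest it was dissolved. I might have expected so much salt to force it together, but anion identity can matter more than ionic strength. Excess ascorbate probably displaces the little iodide that came with the powder. A larger lamp would mostly bleach it faster.

First I will titrate sodium iodide into the dye in our exact donor solution, following fluorescence quantum yield to its plateau and looking for particles under the microscope. Iodide is charge-diffuse and joins the aggregate, whereas chloride or nitrate would do much less. Platinum can still make hydrogen in its presence. If we dilute the donor for the demonstrator, I must titrate again.

My starting mixture will be 0.1 mM dye in 1 M ascorbic acid at pH 4, with 3 nm platinum particles at about 8 µM platinum. I will then add 25 µL of 1 M sodium iodide per millilitre of final mixture, adjusting that dose to match the titration. I will purge with nitrogen and stir under white light at 100 mW/cm².

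The aggregates should form quickly, with the same thermal history every time. Heating and slow cooling could lose around ninety percent of the output, probably in part through lost surface area, while dimming fluorescence far less. Those expectations come from one dye family and few replicates, so I will check a heated portion myself.

Alongside, I will run a vial with water replacing the salt. Afterwards I will filter a reacted suspension and test solid and filtrate separately. If activity needs assembly and follows the solid, I can divide the daily target by the sustained daily yield per millilitre for a first volume estimate, keeping illumination and liquid depth comparable.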